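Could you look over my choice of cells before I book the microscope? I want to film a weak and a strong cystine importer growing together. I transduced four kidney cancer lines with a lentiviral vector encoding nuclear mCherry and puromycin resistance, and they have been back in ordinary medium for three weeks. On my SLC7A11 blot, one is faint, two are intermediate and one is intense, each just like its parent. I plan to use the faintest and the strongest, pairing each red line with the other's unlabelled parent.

Your choice is sound. Had the vector encoded SLC7A11, I would ask you to select by measured uptake, because added transporter tends to import less cystine than its band suggests, probably owing to competition for SLC3A2. Yours supplies only a colour and a selection marker. The bands therefore represent endogenous protein, which broadly tracks uptake.

Quantify an unsaturated exposure, subtract background and divide by total protein in each lane. Confirm the order with fresh lysates, then take the two extremes to the microscope as your expected weak and strong importers.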